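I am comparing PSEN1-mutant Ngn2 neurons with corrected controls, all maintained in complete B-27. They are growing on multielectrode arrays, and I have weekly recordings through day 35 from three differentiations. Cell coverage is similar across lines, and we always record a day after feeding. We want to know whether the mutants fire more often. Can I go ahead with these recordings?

Array data arise from action potentials near the electrodes, and these can be measured in complete medium. Antioxidant masking concerns respiratory and oxidative-stress comparisons. Those call for B-27 minus antioxidants from day 5, allowing until day 20 with Ngn2 alone or day 12 with miR-9/9* and miR-124. Reports on that effect conflict, so check both media if you ever measure respiration.

Your endpoint is firing, so proceed. Apply identical spike-detection criteria, calculate mean firing rate per well, and compare genotypes at matched ages, treating differentiations as your replicates.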